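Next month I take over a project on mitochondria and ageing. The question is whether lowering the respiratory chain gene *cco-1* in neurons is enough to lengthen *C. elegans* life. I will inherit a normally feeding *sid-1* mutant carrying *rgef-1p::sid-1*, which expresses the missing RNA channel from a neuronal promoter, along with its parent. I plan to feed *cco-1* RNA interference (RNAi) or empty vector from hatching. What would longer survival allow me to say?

It would tell me that knockdown somewhere extends life. To name neurons, I need to know which tissues respond. In *eat-2; sid-1* worms, another supposedly neuronal construct, *rab-3p::sid-1*, makes the intestine respond to RNAi. My promoter and background differ, so that result does not settle my case. But if mine leaks similarly, I could credit neurons with extra life that came from the gut.

First, I will grow my strain, its unrescued parent and wild type from hatching on RNAi against intestinal *elt-2*, each beside empty vector. I will add *bli-3* for skin and *unc-112* for muscle.

Then I will compare growth on *elt-2*. If wild type is unaffected, I will fix the RNAi and repeat. If the parent is affected, I will replace the background. If my strain is affected and its parent is spared, I will treat the gut as responsive from youth and either find another strain or drop the neuron-only claim.

If only wild type responds, I still have to cover adulthood. My first try will be to silence a fluorescent gut reporter at ages spanning the survival assay, in my strain and the parent, with age-matched worms lacking the reporter to measure autofluorescence. More silencing in mine means leakage. The *eat-2; sid-1* parent silences gut green fluorescent protein by itself, so I will look for that in my parent too, and trust equal readings only if a further drop would be visible.

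Last, I will confirm that *cco-1* RNAi leaves the parent's lifespan alone, and run it in an intestinal RNAi strain. A similar extension there would mean the gut could account for mine. None, despite verified knockdown, would argue against the gut alone.

I will pour the *elt-2* plates first, and write "neurons, intestine or both" until the gut is excluded.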